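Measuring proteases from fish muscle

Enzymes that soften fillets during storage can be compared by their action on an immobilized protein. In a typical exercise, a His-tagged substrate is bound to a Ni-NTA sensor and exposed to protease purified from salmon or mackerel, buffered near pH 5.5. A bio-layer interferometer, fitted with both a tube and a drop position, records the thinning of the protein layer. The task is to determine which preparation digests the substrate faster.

The choice of vessel determines whether thinning can be read as digestion. Tubes appear convenient, but acid weakens the bond between tag and nickel, and whole molecules steadily depart into 250 µL of buffer. A 4 µL drop is about sixty times smaller and is thought to keep them within reach of the surface. Net desorption there is negligible, while untagged cleavage products still escape.

The sensor is accordingly loaded to saturation and washed twice. The first wash, 60 seconds in a tube, removes surplus protein and normally shows a decline. The second, 30 seconds in a new drop, absorbs the transfer shift and establishes a level baseline. That drop is then exchanged for 4 µL of protease in identical buffer. Over the linear interval, usually 2 to 10 seconds, rate = −Δsignal/Δtime − drop blank rate.

Such rates compare equally loaded sensors but do not yield Km or kcat. Since drop stability has been only lightly documented, inactive-enzyme controls must confirm it. Stronger acid or chelators may cause continued loss and require a different means of attachment.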